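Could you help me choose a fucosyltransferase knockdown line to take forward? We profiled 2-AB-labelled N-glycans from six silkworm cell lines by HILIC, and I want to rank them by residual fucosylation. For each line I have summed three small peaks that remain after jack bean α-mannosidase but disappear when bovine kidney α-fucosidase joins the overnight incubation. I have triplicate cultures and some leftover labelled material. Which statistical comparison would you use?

Verify those peaks before ranking anything, because they may contain no fucose. Bovine kidney fucosidase can carry up to about 0.2% β-N-acetylglucosaminidase, apparently enough overnight to remove terminal GlcNAc and let mannosidase destroy a minor glycan. Digest a fresh aliquot with glucosaminidase alone, since a shift reveals terminal GlcNAc. Then obtain each peak's mass: fucose contributes 146.06 Da and GlcNAc 203.08 Da. Sum only the peaks with confirmed fucose, using undigested areas, and compare the lines on those totals. Otherwise, you could reject your best knockdown.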